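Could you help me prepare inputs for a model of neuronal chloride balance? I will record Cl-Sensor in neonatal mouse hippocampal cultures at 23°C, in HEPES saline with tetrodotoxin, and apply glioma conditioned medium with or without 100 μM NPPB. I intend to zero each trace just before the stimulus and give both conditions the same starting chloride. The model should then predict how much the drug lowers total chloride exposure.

The shared starting value is the assumption most likely to spoil your prediction. In these cultures, NPPB reduces the evoked response but lifts the baseline signal. Zeroing hides that lift and could make the drug look more protective than it is.

Collect at least 4 minutes in matched vehicle, add NPPB alone, and wait 3–4 minutes before stimulating. Express both the new plateau and the evoked peak relative to the vehicle period.

Then run the same sequence in 8 mM chloride. Substitute 147.5 mM sodium gluconate and 2.8 mM potassium gluconate for NaCl and KCl, retaining 2 mM each of calcium and magnesium chloride. Expect the lift to disappear, an expectation based on a handful of cells whose pH was not followed. Should it remain, examine pH and optical interference before converting it to a concentration.

With the expected result, treat the lift as probably chloride. Give the NPPB condition its own higher starting value, and integrate exposure from the moment the drug arrives.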